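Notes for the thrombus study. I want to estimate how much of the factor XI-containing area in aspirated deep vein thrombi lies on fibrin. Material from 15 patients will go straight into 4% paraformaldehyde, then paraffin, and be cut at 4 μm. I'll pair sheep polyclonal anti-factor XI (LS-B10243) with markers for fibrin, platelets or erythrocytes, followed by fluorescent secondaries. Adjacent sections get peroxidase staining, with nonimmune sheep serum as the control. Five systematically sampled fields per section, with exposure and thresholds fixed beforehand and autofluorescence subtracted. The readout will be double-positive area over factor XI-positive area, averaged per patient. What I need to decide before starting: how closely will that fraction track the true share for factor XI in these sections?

Area overlap works best when the structures are larger than the optical resolution and separate through the section's depth. Venous thrombi partly meet that condition. Fibrin-rich bands and erythrocyte-rich regions span tens of micrometres or more, but individual fibres interweave with cells within 4 μm. Factor XI on a platelet or in fixed, trapped plasma can therefore score as lying on fibrin. That pushes the fraction upward in mixed regions, although it should preserve a strong regional preference. Your platelet and erythrocyte pairings will help reveal the ambiguity: fractions summing far above 100% would mean extensive shared territory.

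The antibody could also recognise prekallikrein, which is homologous and roughly ten times more abundant in plasma, and nonimmune serum wouldn't reveal that. However, to move an area ratio much, cross-reactivity would have to survive processing, exceed your threshold and mark different territory. If a fifth of the positive area were spurious, with 60% fibrin overlap against a true 80%, you would read 76%. Both proteins circulate bound to high-molecular-weight kininogen and enter the clot from the same plasma, so a large, separate prekallikrein territory seems unlikely. Preabsorbing the antibody with prekallikrein on a few sections would check this.

I would go ahead. The fraction should track the share of factor XI-positive area lying in fibrin-containing regions reasonably well, probably reading somewhat high where components intermingle. Report it alongside fibrin's share of total thrombus area, since that is the overlap expected by chance, and describe it as localisation, because it doesn't measure molecular binding.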